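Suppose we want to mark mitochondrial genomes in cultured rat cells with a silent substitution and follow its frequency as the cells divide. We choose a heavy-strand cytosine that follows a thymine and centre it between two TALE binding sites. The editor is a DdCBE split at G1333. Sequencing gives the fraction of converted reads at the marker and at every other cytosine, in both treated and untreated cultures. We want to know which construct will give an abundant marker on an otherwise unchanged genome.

A converted read at the marker requires the two deaminase halves to meet and act on the heavy strand. Since each half is tethered to a bound TALE, exchanging them probably changes how the enzyme faces the helix. The two assignments therefore need not give equal yields, and choosing at random can waste a good site.

Geometry alone does not give the direction. Empirically, central cytosines are favoured on the strand recognized by the TALE carrying G1333-N. It follows that our heavy-strand TALE takes G1333-N and our light-strand TALE takes G1333-C. That preference is known from mouse cells, so we verify it in rat cells by sequencing both arrangements after a week.

Converted reads elsewhere combine background, b, with editor-induced changes, e. Untreated cells supply b, so the ratio of mean non-target C-to-T frequencies is R = (b + e)/b = 1 + e/b.

Because e shrinks with editor abundance, lowering expression moves R towards one. A hammerhead ribozyme between the stop codon and polyadenylation signal, T2A-joined monomers, or both will lower it. The marker depends on the same enzyme, so we must measure it again afterwards.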